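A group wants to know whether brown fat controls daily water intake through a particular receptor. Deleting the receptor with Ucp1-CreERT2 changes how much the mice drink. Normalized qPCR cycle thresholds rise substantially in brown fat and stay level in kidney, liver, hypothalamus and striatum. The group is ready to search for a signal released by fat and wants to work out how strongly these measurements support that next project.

Survey a fluorescent reporter cross before assigning the effect to fat. The need follows from how qPCR averages cells.

Let a sample contain N target transcripts, with a fraction f supplied by cells that will recombine. Complete loss leaves N(1 − f). Each cycle doubles the product, so reaching threshold requires 2^ΔCt × (1 − f) = 1, giving ΔCt = −log2(1 − f). For f = 0.02, the shift is 0.03 cycles, well below ordinary noise. For an undissected structure, f is zero, however many other organs are added.

Detection therefore requires locating the cells first. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while hypothalamus and striatum read normally. Cross it to Rosa26-tdTomato under matched conditions, with Cre-negative and uninduced controls. Image organs broadly and section the ventricles with the plexus intact. Test labeled sites separately for receptor deletion, since the existing evidence is scant and concerns only reporter labeling.

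Name the choroid plexus when reporting specificity. If receptor loss there could alter drinking, confirm by local deletion before seeking a signal from fat.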